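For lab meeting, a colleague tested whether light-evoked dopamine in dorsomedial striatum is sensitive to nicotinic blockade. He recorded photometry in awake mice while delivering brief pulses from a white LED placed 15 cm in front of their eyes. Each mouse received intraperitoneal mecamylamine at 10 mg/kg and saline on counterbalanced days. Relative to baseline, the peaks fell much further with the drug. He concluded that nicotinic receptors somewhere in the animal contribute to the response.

His design and conclusion are sound. Systemic mecamylamine can give a false negative when light drives opsin-expressing cortical terminals, and that situation calls for infusion through an optofluid cannula at the recording site. His LED faces the eyes, so it evokes an ordinary visual response, which this dose can strongly reduce. Comparing 100 × post-injection peak / baseline peak between drug and saline within mice is the right analysis. He makes no claim about where the receptors lie, so he can present the result as it stands.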